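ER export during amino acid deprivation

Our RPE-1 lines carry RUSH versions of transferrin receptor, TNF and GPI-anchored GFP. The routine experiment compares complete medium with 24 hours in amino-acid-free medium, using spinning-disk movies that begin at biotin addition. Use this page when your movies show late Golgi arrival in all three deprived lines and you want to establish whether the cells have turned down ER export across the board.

1. Count the three lines as one kind of evidence. They share biotin uptake and unhooking, and deprivation might slow either.
2. Add a cargo retained by mutant FKBP aggregation and release it with 50 µM synthetic FKBP ligand, because this avoids the hook entirely. Dilute all triggers in matching medium to prevent refeeding.
3. Add ERGIC-53 SNAP-tagged at its own locus, because it needs no release. Image every few seconds and compare the initial intensity slopes of new peripheral puncta. Treat these as a proxy, since the protein recycles.
4. Run everything fed and after two and 24 hours of deprivation. The early point tests sensitivity, and the late point can reveal a recovery that RUSH misses.
5. For released cargoes, measure intensity each minute within a Golgi marker mask, since the organelle fragments. Scale from baseline to peak, fit 1 − exp(−kt), and take ln(2)/k as the half-time.
6. Report deprived-to-fed ratios and confidence intervals by assay, from at least three experiments, because pooling hides disagreement.
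7. Write "general slowing" only if all three assay types slow. A RUSH-only delay could reflect either release or the sorting of those cargoes.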